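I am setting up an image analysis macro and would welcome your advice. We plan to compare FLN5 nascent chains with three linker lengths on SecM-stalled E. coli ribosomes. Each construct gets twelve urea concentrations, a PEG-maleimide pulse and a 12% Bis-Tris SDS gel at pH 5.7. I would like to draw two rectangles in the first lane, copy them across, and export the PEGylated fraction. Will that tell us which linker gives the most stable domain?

Copying rectangles across assumes that SDS makes each species run level, and here that assumption fails. Peptidyl-tRNA from these complexes migrates faster after incubation in intermediate urea. Your rectangles would lose signal in the middle lanes and could distort the very curves you want to compare.

Have the macro let you position both boxes in each lane, and prepare the gels to support that. Once the urea incubation and labelling are finished, quench, split each sample, and treat one half with RNase A. Load the halves side by side. The untreated half preserves the distinction between tRNA-bound and released chains, while the treated half should run lower and gives uniform migration. A dip that disappears on digestion belongs to the tRNA, so do not score it as protein cleavage or unfolding.

Box the PEGylated and unmodified peptidyl-tRNA wherever they lie, subtract background, and divide the PEGylated signal by their sum. In practice, the shift does not disturb this ratio. Because high urea dissociates ribosomes, compare your linkers using points below about 3 M.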